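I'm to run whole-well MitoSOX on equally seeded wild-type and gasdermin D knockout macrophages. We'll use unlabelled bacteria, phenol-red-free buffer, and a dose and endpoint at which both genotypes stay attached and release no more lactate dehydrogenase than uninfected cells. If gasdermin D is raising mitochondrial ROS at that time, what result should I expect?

Bleed-through from a bacterial fluorescent tag would be the first worry, but ours carry none.

I do pause at comparing totals from populations that can die differently. A group whose hardest-hit cells vanish from the signal seems less affected than it is. In a strongly lytic infection, wild-type cells burst and their extra ROS is hidden. That is when one adds parallel wells with 5 mM glycine, to equalise lysis without shutting the pores.

Such masking takes actual rupture, though, and baseline enzyme release means there is next to none under our conditions. With both populations still in place, well fluorescence should track fluorescence per cell.

So I expect wild type to read higher, if the contribution is large enough to detect. I'll use the ordinary assay without glycine: 2 µM MitoSOX for 30 minutes at 37°C, a gentle wash, and a reading at 510/580 nm, blank-subtracted and divided by each genotype's uninfected value.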